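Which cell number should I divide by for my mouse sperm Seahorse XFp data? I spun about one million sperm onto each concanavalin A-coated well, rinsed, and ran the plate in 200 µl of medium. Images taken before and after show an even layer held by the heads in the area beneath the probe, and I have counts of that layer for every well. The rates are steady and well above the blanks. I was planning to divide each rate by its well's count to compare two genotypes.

Go ahead with that calculation. Divide each background-corrected rate by the number of sperm in that well's layer.

The denominator needs special treatment when sperm swim freely through the medium. The XFp reads a temporary 2 µl chamber at the bottom of the well, which captures only 1% of an even 200 µl suspension. In that arrangement, you would load about 8 × 10⁶ sperm and divide by the post-run concentration per µl multiplied by 2 µl.

Your sperm are held on the floor beneath the probe, and your images show that they stayed there. When the probe descends, the cells you counted are inside the chamber and contribute to the reading. That is also why a million gives you ample signal. Applying a volume correction would inflate your per-sperm rates about 100-fold.

Use the post-run counts, since rinsing will have removed some of what you loaded, and report the result in a convenient unit such as pmol oxygen per minute per million sperm. Then average the wells from each mouse and compare genotypes with mice as your replicates.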